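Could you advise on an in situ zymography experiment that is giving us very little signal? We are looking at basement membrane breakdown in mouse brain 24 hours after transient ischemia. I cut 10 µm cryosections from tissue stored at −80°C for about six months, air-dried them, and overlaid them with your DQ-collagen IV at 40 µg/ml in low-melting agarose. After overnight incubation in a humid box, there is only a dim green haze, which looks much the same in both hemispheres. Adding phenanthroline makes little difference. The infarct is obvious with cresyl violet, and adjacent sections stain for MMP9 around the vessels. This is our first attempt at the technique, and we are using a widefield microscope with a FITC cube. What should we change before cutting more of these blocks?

I would switch to DQ-gelatin first. MMP9 cleaves it much more readily than collagen IV, and haze that ignores phenanthroline is probably background. DQ-collagen IV is also human collagen, which mouse MMP9 may barely digest even when active. Whether that holds in sections is uncertain, so compare the substrates directly. Six months at −80°C should be fine for unfixed tissue.

1. On spare unfixed sections, compare both substrates at 40 to 100 µg/ml in 50 mM Tris pH 7.5, 150 mM NaCl and 5 mM CaCl2. Cool the agarose to 37°C before adding substrate, and keep the overlay thin.
2. Incubate at 37°C in the dark, imaging at 1, 3 and 6 hours with fixed exposure, since overnight incubation lets products diffuse. Your FITC cube is suitable.
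3. Include a section without substrate for autofluorescence, and one with 1 to 10 mM phenanthroline in both a 30 minute preincubation and the overlay.
4. Spot collagenase onto each overlay. If it stays dark, replace the substrate and check the buffer. A bright spot does not show that mouse MMP9 can cleave that substrate.

Look for vascular signal on the ischemic side that phenanthroline suppresses. If only the collagenase lights up, run a gelatin zymogram on extracts from each hemisphere, because your antibody may be detecting inactive proMMP9. If the tissue was formaldehyde-fixed, you will need fresh-frozen material.

DQ-gelatin also reports MMP2 and does not itself demonstrate basement membrane breakdown, so stain adjacent sections for collagen IV or laminin.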